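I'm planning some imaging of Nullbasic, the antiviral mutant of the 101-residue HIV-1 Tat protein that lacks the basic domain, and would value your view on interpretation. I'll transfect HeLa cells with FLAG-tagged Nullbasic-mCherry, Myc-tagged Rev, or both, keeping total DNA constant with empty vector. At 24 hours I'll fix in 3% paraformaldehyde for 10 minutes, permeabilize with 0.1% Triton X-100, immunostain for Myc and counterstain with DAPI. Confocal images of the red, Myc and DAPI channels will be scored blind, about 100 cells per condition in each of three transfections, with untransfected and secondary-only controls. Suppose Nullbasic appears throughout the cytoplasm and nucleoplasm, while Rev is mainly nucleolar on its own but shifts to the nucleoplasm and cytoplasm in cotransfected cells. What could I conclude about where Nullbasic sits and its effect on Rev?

The red channel reports a fusion in which mCherry, at about 27 kDa, outweighs Nullbasic, so the tag's influence deserves consideration. To mislead seriously, it would have to override a targeting signal or prevent passage through nuclear pores. At roughly 40 kDa, the fusion should diffuse through pores more slowly than untagged Nullbasic, but 24 hours allows ample exchange, and mCherry has no strong targeting signal. Nullbasic also lacks the basic domain that concentrates Tat in nuclei and nucleoli. A broad distribution is therefore expected with or without the tag, although the exact nuclear-to-cytoplasmic ratio could differ.

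A second possibility is that Rev moves merely because another protein is being expressed, since empty vector does not match that burden. This would require enough stress to displace Rev from its strong nucleolar binding sites. Monomeric mCherry does not ordinarily do that, and competition for expression would tend to lower Rev levels rather than overload those sites. An mCherry-only cotransfection would be a useful confirmation, but is unlikely to change the reading.

The images would support the conclusion that tagged Nullbasic occupies both cytoplasm and nucleoplasm, and that its expression redistributes Rev from nucleoli into those compartments in HeLa cells. This is consistent with interference in Rev trafficking. Sharing broad compartments does not establish direct binding, and the images alone would not show whether import, export or nucleolar retention has changed, or whether Rev-dependent RNA export is impaired.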